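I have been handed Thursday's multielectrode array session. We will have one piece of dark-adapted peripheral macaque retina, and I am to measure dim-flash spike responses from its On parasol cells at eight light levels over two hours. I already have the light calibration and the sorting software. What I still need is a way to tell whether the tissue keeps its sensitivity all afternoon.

Could I just revisit darkness? No, the array records the same circuit a pipette would. Dark gain is nonlinear, a little below peak, and can climb after illumination with hardly any bleaching. That could hide deterioration.

Every background exposes my whole piece, so all dark flashes must come first. Straight afterward, and between levels, I'll deliver an unchanging flash on 0.05 isomerizations per rod per second, where weak responses are linear. I'll drop stretches where a cell's settled gain there stays shifted beyond trial noise. Dark rests won't substitute, since the reset time is uncertain.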